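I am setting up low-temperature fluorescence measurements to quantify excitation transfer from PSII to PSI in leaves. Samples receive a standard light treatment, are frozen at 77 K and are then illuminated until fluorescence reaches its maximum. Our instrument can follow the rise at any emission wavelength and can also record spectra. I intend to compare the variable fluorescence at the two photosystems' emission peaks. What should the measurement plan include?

Let the Fv/Fm spectrum choose your PSI wavelength. PSII's own emission imitates transfer, and it trails beneath and beyond the PSI band, so detection is cleanest around 750 nm and worsens on either side.

Collect R = Fv/Fm at 690 nm and across 730–780 nm, together with the Fm spectrum. Over that interval, fit R(λ) = γ·R690 + (1 − γ)·RI, where γ = (a + bλ)/Fm(λ) is PSII's share, leaving a, b and PSI's own Fv/Fm, RI, free. Where R is smallest, calculate the transferred fraction of PSI fluorescence as (R/R690 − γ)/(1 − γ).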